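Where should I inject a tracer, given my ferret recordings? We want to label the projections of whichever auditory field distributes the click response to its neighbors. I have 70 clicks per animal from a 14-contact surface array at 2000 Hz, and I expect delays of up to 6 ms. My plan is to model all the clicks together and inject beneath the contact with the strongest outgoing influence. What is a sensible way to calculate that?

Use a General Linear Kalman Filter, but give every click its own fit and average the connectivity afterward. At 2000 Hz with the customary adaptation constants of about 0.02, an all-click fit adapts so readily that noise becomes connections. You could inject the wrong field, and goodness of fit would give no warning.

Your 6 ms delay requires 12 lags. Start both constants at 0.02–0.05. Convert each click's lag matrices A_r into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). The influence of contact j on contact k is |A_kj|² / Σ_m |A_km|². Average over clicks and your band, then total each contact's influence on the others. The peaks will run a little late, which hardly matters for choosing a location.

If you must fit everything together, antialias and downsample to 500 Hz with three lags, at the risk of losing brief interactions. Constants near 0.001 at full rate are a less tested option.

The support for these numbers is narrow, so before injecting, see whether the same field wins across animals and adjacent settings.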